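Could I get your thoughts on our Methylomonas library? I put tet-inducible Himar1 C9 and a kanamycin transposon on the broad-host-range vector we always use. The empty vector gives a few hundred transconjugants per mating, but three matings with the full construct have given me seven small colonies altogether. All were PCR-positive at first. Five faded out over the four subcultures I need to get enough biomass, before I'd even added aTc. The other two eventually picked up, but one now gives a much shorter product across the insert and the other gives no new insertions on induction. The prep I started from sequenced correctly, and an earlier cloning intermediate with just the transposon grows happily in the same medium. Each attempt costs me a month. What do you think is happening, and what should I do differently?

Leaky expression of hyperactive C9 is probably destroying the plasmid or disrupting essential genes, selecting for broken constructs. Your survivors look like a deletion and an inactivating mutation, although TetR toxicity is also possible.

1. Sequence both survivors' inserts, and retire those clones.
2. Revert C9's residue 131 to glutamine, leaving E137K, and add a theophylline riboswitch or weaker ribosome binding site. Inducing more cells offsets the lower activity. This suits Chlamydia but is uncertain in Methylomonas, so build wild-type Himar1 too.
3. Mate both alongside the current construct and a catalytically dead version. Healthy colonies with the latter implicate transposase activity, while poor growth suggests TetR or expression burden.
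4. Passage beside the empty vector for four subcultures under selection, then confirm that induction gives new insertions. With a riboswitch, test the inducers separately and together.

If cultures still fade, tighten repression and induce fresh, pooled transconjugants. Alternatively, use a suicide vector with transposase outside the transposon, driven by a promoter active in Methylomonas, and harvest directly from selection plates. Pilot donor ratios and mating times first, since your transfer rate is low.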